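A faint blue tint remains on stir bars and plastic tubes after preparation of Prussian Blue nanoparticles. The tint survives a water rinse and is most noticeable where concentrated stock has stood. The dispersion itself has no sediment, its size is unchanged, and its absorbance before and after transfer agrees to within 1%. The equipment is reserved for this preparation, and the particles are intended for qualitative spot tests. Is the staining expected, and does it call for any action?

Yes, the staining is expected, and it needs no action. Prussian Blue adsorbs readily to plastic and stir bars, and it is so intensely coloured that a trace is visible, especially where concentrated stock has stood. Your unchanged size, lack of sediment and absorbance agreement within 1% show that the loss is negligible for qualitative spot tests.

Since the equipment is reserved for this preparation, keep using it. A water rinse straight after use, before any stock dries on, is all it needs.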